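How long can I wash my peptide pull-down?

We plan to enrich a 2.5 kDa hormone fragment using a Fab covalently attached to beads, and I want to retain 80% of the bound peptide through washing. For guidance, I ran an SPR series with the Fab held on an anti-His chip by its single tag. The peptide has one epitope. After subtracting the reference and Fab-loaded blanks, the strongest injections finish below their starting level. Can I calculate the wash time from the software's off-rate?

First refit dissociation alone to R = A × exp(−kd × t) + offset, timing from the end of injection and allowing a negative offset. Then estimate your longest wash as −ln(0.8)/kd, or about 0.22/kd, for the same buffer and temperature.

Provided the peptide does not bind the reference, those tails suggest that binding releases Fab from the chip. Peptide-free blanks cannot correct that. A global 1:1 fit forced toward zero counts departing Fab as departing peptide, so you would probably wash too briefly.

For a cross-check, cut association before any downturn and fit R = Req × (1 − exp(−kobs × t)). Plotting kobs against molar concentration should give a line with slope ka and an intercept near kd. The ratio kd/ka gives KD.

This correction has not been independently validated. If kd rises with concentration, residuals curve, or the answer changes when you shift windows or omit the top injection, remeasure with biotin capture. Confirm recovery on your beads too, since attachment can affect binding.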